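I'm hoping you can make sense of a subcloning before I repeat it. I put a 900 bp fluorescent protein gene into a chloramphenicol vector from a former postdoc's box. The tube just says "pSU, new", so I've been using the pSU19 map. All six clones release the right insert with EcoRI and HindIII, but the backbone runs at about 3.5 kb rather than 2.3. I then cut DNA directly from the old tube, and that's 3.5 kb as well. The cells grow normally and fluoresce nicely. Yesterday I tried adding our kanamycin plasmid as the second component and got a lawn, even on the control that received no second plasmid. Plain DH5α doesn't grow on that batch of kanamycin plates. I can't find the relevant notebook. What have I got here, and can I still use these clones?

You most likely have a pSU derivative that also carries kanamycin resistance. The extra 1.2 kb is about the size of a common kanamycin cassette, it was already in the old tube, and your plates stop plain DH5α. The clones are probably fine for expressing the fluorescent protein, but kanamycin can't select your second plasmid in them. Repeating the subcloning from that tube would give the same result.

The less likely explanation is that the resistance comes from a separate plasmid or a contaminant in your cells. To check, transform about 1 ng each of the original vector and one clone into fresh DH5α, select on 25 µg/ml chloramphenicol, and patch ten colonies of each onto 50 µg/ml kanamycin, alongside plain DH5α. If all the transformants grow, the resistance is on the backbone. If some from your clone are sensitive and still fluoresce, carry on with one of those. Send a clone for whole-plasmid sequencing at the same time, because you also need to confirm the promoter and origin.

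If the cassette is there, I'd move the EcoRI and HindIII fragment into verified pSU19, which keeps its orientation and should take under a week. Gel-purify the insert, then check that the new clones are kanamycin sensitive, since any carried-over parent will also give fluorescent, chloramphenicol-resistant colonies. If you can't get clean vector, delete the cassette by inverse PCR using the new sequence. To keep the clones as they are, use a spectinomycin or ampicillin version of the second plasmid, which is quickest if one already exists.

Before rebuilding anything, check the second plasmid's origin. pSU19 uses p15A, so a ColE1 or pSC101 partner is fine, but another p15A plasmid won't coexist stably whatever its marker. Relabel the old tube too, so the next person isn't caught out.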